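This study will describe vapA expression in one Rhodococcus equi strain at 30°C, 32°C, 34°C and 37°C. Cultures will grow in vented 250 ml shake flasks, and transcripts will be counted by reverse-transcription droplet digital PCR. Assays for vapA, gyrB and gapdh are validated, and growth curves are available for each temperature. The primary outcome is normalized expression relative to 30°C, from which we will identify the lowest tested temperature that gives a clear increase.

All starters and experimental flasks will be glass, and the bench protocol will say so explicitly. Some plastic vessels raise vapA mRNA about 70-fold at 30°C, enough to conceal the early part of the temperature response. Digital counting and reference genes cannot correct this, because the extra transcript is really present.

1. Starters will grow overnight in brain heart infusion at about pH 7, 30°C and 200 rpm.
2. Three independent cultures per temperature will begin at an OD600 of 0.1, with 25 ml in each loosely capped glass flask.
3. We will harvest at a common growth phase, verify that pH has not dropped and stabilize RNA immediately. Plastic tubes will hold live cells only for brief centrifugation.
4. Each vapA concentration will be divided by the geometric mean of the gyrB and gapdh concentrations, once their stability is confirmed. Fold change will be this value divided by its geometric mean in the 30°C glass cultures. Temperatures will be compared on the log scale.
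5. We expect measurable but low transcript and no immunoblot signal for VapA at 30°C, with transcript on the order of a hundredfold higher at 37°C. Acceptance limits will come from our replicates. A weak contrast will prompt a review of vessels before any assay redesign.

Disposable flasks will be admitted only lot by lot, since a product's past performance does not predict its next batch. Several flasks from each lot will be run against glass at 30°C with equal fill and agitation. Only lots agreeing within replicate variation will be used, and their numbers will be logged. Autoclaved, siliconized or PTFE vessels may avoid the effect but must pass the same check.

Evidence for the effect is limited to tube cultures. Its size in flasks or during exponential growth is unknown, so we will apply no numerical correction for plastic.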